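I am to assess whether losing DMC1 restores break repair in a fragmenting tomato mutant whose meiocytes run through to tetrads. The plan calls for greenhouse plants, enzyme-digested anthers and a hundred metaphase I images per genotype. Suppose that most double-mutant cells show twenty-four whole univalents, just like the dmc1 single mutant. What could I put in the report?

I would be observing something necessary for success and treating it as sufficient. That inflates the total whenever a stricter requirement goes untested. I remember that bacterial genes get called active because a repeat preserves the reading frame, although one added amino acid can kill the enzyme, and nobody knows why.

My equivalent of the reading frame is the univalent's outline. In Arabidopsis, that outline can survive breakage, probably thanks to sister cohesion. I can only suspect this in tomato, but I could end up announcing repair that never happened.

So I could report only that meiosis I looks better. To judge repair, I need anaphase II or early telophase II, where parted sisters should reveal any fragments. I will grade at least 50 such cells from several plants each of wild type, both singles and the double. I will write "restored" only if breaks form and fragmentation stays near dmc1, checking seeds per fruit against dmc1 as well.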